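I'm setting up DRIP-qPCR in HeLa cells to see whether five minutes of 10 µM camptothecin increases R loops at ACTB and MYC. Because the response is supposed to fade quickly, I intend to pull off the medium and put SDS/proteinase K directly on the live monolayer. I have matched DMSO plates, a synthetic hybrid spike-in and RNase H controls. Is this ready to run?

Make one change first: give the cells 15 minutes without drug before you lyse them. Camptothecin holds topoisomerase I on cut DNA close to the hybrids you want to measure. Adding SDS at that point makes the cuts permanent, and the hybrids probably unwind as you extract. A real increase could read as no change. Your DMSO plates largely escape this damage, and neither the spike-in nor RNase H will expose it.

When the pulse ends, remove the drug, rinse with warm PBS, and return every plate to 37°C in fresh medium. After 15 minutes, aspirate, add your lysis buffer at room temperature, and scrape. Add the spike-in ahead of the antibody, and calculate:

Fold change = (locus % input / spike-in % input) for camptothecin ÷ the same quantity for DMSO.

This timing has support at only selected loci, so keep your original harvest as a pilot arm and look for stronger ACTB and MYC induction after recovery. State both the pulse and the drug-free interval in your figure legend.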